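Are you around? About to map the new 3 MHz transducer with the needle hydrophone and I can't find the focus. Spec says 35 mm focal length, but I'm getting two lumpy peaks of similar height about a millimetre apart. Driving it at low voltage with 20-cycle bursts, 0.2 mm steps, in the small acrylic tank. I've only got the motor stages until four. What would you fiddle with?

Try the axial distance first. Two similar peaks often mean you're cutting through a ring in front of the focus. Set the distance by time of flight: 35 mm is about 23.6 µs to the start of the burst in room-temperature water. The spec may be measured from the bowl's centre rather than the housing rim. Park between the peaks, scan about 10 mm either way in 0.5 mm steps, minding the needle, then repeat the lateral scan at the maximum.

If it stays split, look for bubbles on the face and needle tip, and clear them with a gentle squirt of degassed water. Then check that the beam and needle are parallel to the stage axis.

Next, exclude echoes. Your burst lasts 6.7 µs, so measure only a few settled cycles of the direct arrival. Try five cycles at 100 Hz repetition. If the pattern changes, suspect tank reverberation. Anything at time zero is electrical pickup.

Your steps are fine for searching at a 0.5 mm wavelength, but use 0.1 mm for the final map. If both lobes persist at every depth, rotate the transducer 90 degrees. Lobes that follow it suggest an element or lens fault. Save the last half hour for one axial scan and a 4 by 4 mm plane, with waveforms, to send the supplier if necessary.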